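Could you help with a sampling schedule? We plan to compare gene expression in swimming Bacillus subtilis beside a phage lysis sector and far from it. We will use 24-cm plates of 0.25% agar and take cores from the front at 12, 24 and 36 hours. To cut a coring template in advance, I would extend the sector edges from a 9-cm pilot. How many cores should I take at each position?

Before counting cores, consider what fixes their positions. The template assumes that a boundary will hold its initial heading. When movement follows a cue that the movers themselves use up, a local loss of them changes the cue, and the heading can drift.

Your phage should leave a patch of unconsumed attractant between two chemotactic flanks. If they swing towards it, your late "beside the sector" cores will land in healthy front, far from the infection. You could then conclude that the response fades with time when you had merely missed the edge.

In E. coli, the early straight wedge can give way to converging fronts, which join and carry a narrow infection onward. This takes on the order of 15 cm, so a small pilot cannot show it. I would suspect the same in B. subtilis, without assuming either the outcome or the timing.

Run the pilot at full size, starting near a corner with phage about 2 cm ahead and the agar protected from drying. Image for about two days, and use differences between successive frames to locate the front. If the gap closes, schedule samples for widening, narrowing and constant width, and position each core from a fresh image. Then take one near and one far core per plate, with at least three separate plates for each stage.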